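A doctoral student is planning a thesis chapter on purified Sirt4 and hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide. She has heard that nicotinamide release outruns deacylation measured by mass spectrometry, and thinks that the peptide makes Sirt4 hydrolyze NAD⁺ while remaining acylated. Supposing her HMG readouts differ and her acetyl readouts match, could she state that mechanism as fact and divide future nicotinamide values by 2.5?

**1. What can she say firmly?**

For this enzyme and HMG peptide, two to three nicotinamides appear for each deacylation that MS registers. The acetyl peptide gives equal values. The mismatch thus depends on the HMG group, and neither background NAD⁺ breakdown nor a general assay offset accounts for it. It survives a no-peptide subtraction.

**2. Can she present hydrolysis as the cause?**

She can call it the likely explanation, but no more. MS might undercount conversion because the HMG peptide and its product ionize differently, and agreement for acetyl cannot rule that out. She should quantify both HMG substrate and product against standards and confirm that disappearance of one matches appearance of the other.

**3. Should she divide by 2.5?**

No, because no fixed factor is validated. She should determine her own f = calibrated product / blank-corrected nicotinamide over her working times and concentrations. If it stays constant, f × nicotinamide is the first estimate to try for routine runs. For the chapter, she should run both assays in parallel, keep the acetyl control, and report deacylation from calibrated LC-MS.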